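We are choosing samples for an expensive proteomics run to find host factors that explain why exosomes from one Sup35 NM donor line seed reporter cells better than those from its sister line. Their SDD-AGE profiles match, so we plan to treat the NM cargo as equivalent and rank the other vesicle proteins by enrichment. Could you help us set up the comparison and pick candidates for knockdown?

A ranking made now could credit host factors for a difference in the NM cargo itself. SDD-AGE loses detergent-sensitive assemblies and gives little resolution among small oligomers, so you have not yet shown equivalence.

Before booking the run, bring unlysed exosomes to equal NM concentrations in PBS. React 10 µL with 5 µL of fresh 0.015% glutaraldehyde (0.005% final) for 15 minutes at 37°C. End the reaction with 1 µL of 1 M Tris-HCl, pH 8, and follow with SDS-PAGE and an NM blot, preserving the gel top.

You will need cross-linked exosomes and lysate from a line with purely soluble NM. A smear can appear in those exosomes while being absent from the lysate, so do not score smearing alone as aggregation.

Compare monomer, oligomer, and high-mass fractions over independent collections. If they differ, carry assembly state as an alternative explanation and recheck it after each knockdown. If they agree, your design is better supported. Measure particle numbers either way, since vesicle output could explain the activity and a causal role for oligomer size remains unproven.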